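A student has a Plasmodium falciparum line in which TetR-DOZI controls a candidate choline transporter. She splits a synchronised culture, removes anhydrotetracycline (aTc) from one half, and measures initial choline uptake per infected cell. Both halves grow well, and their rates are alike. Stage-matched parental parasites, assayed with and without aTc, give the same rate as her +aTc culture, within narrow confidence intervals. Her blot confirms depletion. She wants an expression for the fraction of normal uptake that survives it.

Uptake, P, passes through two changes. Engineering multiplies it by B = P(line, +aTc)/P(parent, +aTc), and withdrawal multiplies it by W = P(line, −aTc)/P(line, +aTc). Since aTc leaves the parent unaffected, the surviving fraction is B × W.

W alone would mislead if tagging or incomplete rescue had already impaired both halves. Her +aTc rate matches the parent's, however, so B is about one and the expression reduces to W. She should report that ordinary ratio with its confidence interval. This degree of depletion leaves uptake detectably unchanged, although residual protein may be doing the work.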